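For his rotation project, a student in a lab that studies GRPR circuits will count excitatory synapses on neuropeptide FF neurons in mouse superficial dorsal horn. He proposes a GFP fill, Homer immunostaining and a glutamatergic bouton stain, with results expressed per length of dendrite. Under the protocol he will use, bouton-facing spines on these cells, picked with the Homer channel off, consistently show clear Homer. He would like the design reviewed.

The design is sound. The population that calls for a different marker in this region is the GRPR neurons, where many excitatory synapses stain so faintly for Homer that a count is likely to fall short. That difficulty belongs to the cell receiving the synapses, and sharing a lamina with GRPR neurons does not confer it.

His receiving cells are neuropeptide FF neurons, and their spines stain clearly under his own conditions. Because the spines are picked without seeing Homer, that consistency cannot come from favouring bright examples. It is the relevant evidence for trusting the antibody, and a viral synaptic label would add work without answering any need.

He should trace each filled dendrite, mark Homer puncta in its spines and shaft with the bouton channel switched off, and then restore that channel to confirm the contacts. Dividing confirmed puncta by traced length gives the density, which he can summarise for each mouse. Approve the project with Homer as proposed.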